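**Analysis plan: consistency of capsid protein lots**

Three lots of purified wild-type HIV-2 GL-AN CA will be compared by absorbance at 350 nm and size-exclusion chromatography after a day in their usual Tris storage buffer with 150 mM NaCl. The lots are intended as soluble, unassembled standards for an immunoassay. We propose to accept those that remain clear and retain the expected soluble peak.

A flat absorbance trace in NaCl can mislead when the aim is to test assembly. With IP6, this protein assembles readily in molar glutamate but poorly in NaCl, although laboratories differ and such work warrants a side-by-side salt check.

Our standards are meant to stay unassembled, so low turbidity is the desired outcome and no salt change is needed. We will retain the storage buffer, subtract its blank, and accept lots that show no rise in absorbance and no loss of the soluble peak.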